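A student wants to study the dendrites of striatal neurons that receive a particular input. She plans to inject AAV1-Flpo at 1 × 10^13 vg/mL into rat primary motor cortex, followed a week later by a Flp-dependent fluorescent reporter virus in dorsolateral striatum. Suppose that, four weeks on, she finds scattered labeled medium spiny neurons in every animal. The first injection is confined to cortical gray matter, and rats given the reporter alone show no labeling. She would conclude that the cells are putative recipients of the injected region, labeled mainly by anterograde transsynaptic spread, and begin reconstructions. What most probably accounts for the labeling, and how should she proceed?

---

A fluorescent medium spiny neuron needs both the reporter and, unless the reporter leaks, Flp activity. The blank reporter-only animals make leak or recombination during virus production an unlikely source, so the question is how Flpo reached these cells.

AAV1 travels retrogradely as well as anterogradely, which confounds experiments in reciprocally connected regions. Medium spiny neurons, however, project to the pallidum and substantia nigra rather than to motor cortex, so they have no terminals at the injection site to take up virus. Direct spread into striatum is also unlikely, since the injection stayed in cortical gray matter, with white matter separating it from the target. Carriage down the second needle track should be minor a week later. The reporter might enter corticostriatal terminals and label Flpo-expressing cortical neurons, but that would add axons to the striatum without creating spiny cell bodies there.

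What remains is transport along the dense, direct projection from motor cortex to dorsolateral striatum. The titre is in the range at which AAV1 spreads anterogradely, a little recombinase suffices to switch on a reporter, and four weeks allows expression. Scattered cells in every animal fit an inefficient but reproducible transfer. A relay through thalamus would require two such inefficient steps by a nonreplicating vector and should contribute little. Occasional uptake by a neighbour of the true postsynaptic cell cannot be excluded, but the words putative and mainly already allow for that.

Anterograde transsynaptic spread is very likely the main explanation. She should begin the reconstructions as planned and describe the cells as putative recipients of the injected cortical region.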